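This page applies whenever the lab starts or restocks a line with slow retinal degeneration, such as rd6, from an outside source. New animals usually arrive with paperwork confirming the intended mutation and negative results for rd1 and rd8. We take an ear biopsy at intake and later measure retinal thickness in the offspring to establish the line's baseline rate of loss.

Offspring measurements reflect every mutation the founders pass on, including recessive ones that surface only when carriers mate.

1. Sequence each founder's *Pde6b* exon 13 for rd10 (c.1678C>T), because purchased rd6 mice can carry it and exon 7 rd1 tests miss it. Its prevalence is unknown.
2. Pair only noncarriers, because homozygous pups lose their outer nuclear layer by six weeks and distort the baseline.
3. Image early litters by OCT at four and six weeks, because detachment or severe thinning in some pups can reveal mutations that no routine assay covers.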